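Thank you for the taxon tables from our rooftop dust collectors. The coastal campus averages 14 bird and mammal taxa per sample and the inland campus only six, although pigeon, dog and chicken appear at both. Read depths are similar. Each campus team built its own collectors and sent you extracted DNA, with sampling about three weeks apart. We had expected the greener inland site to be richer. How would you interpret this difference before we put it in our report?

I wouldn't report this as a difference in biodiversity yet. Each campus had its own collectors, extraction and dates, so those effects can't be separated from location. My first suspicion is that the inland method recovered less DNA. Pigeon, dog and chicken are abundant sources that show up even when recovery is poor, and similar read depths don't imply similar starting amounts.

Ask both teams about collector material, area, coating, placement, exposure time, storage and extraction kit. A greased collector or a soil kit can recover far fewer vertebrate taxa than dry cotton gauze with a tissue kit, potentially enough to explain your gap. Then check the weather, since rain or still air can reduce the catch, and three weeks can matter during migration. A real difference is also possible, so remove domestic and food species and compare again. Extra gulls and waders would suggest a coastal effect, whereas missing birds that you see daily inland would suggest poor recovery.

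To settle it, run about five identical collectors per campus on the same dates and extract them in one lab with one kit and field blanks. Adding a few of each original design on one roof would show whether the collectors were responsible.

If the report can't wait, I'd write: "We detected an average of 14 taxa per sample at the coastal campus and six inland. Because collectors were built and samples extracted separately, and sampling dates differed, these results do not establish a difference in species richness."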